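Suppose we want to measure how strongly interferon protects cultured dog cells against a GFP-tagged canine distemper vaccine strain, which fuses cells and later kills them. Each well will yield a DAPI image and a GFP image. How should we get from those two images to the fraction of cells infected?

Infected nuclei comprise those in green regions plus those in dark infected cells, so GFP alone omits the second term. Dark syncytia occur with MHV-A59-GFP in L929 cells, though they remain uncounted, and distemper needs its own check. Fusion gathers nuclei, so image near peak GFP and also detect tight DAPI clusters, starting above 40 μm across. That suggests (nuclei in GFP regions or syncytia) ÷ (all nuclei), an untested score needing validation by antigen staining. Keep syncytium scoring if dark clusters are common in infected wells and scarce in equally dense uninfected ones. If they're rare throughout, use GFP and nuclear counts.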